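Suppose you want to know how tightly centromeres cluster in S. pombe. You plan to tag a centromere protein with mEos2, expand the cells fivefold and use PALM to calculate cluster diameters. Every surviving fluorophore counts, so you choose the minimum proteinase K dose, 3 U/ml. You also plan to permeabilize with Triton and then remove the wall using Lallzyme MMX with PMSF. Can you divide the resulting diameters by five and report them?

You would report clusters that look too compact and too variable. If a cluster expands only twofold, dividing by five gives less than half its true diameter, however precisely you localize each molecule. And this preparation mixes partly expanded cells with unexpanded and contorted ones. The trouble is the PMSF, which presumably removes the share of protein digestion done by Lallzyme's weak protease.

So let Lallzyme work uninhibited, for two hours at 30°C, at a dose you have established for that lot. After gelation, give proteinase K half an hour at 37°C. Make sure your 3 U/ml is real by measuring tyrosine release from casein, and titrate again whenever the wall step changes.

Where, then, can you save fluorophores? Drop the first Triton treatment, keeping the 0.2% in the proteinase K buffer. Next, put 0.05% fresh glutathione in the gelation mix, which may buy a little more signal. mEos2 stays visible, unlike PAmCherry, but measure retention for your fusion. For these centromeres, omit PMSF, confirm even swelling, and divide by the factor you actually measure.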